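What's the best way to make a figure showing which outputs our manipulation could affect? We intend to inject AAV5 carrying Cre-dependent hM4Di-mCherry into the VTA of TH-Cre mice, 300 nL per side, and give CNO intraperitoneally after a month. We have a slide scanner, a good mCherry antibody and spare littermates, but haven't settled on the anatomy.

The label most readily to hand is joined to a functional protein. Any marker attached like that inherits its partner's distribution, which may leave whole branches dark. Since your CNO will act on cell bodies, dark branches can lose output too, and a figure made from the tag could wrongly suggest a nearly pure accumbens manipulation.

Even a good antibody can show a smaller striatal field with hM4Di-mCherry than with free mCherry, probably because the proteins travel differently. Little dorsal receptor doesn't imply few susceptible dorsal projections.

Give the littermates Cre-dependent unfused mCherry, using AAV5, 300 nL per side and a month's expression, with the same promoter, titer and coordinates. Check that the midbrain populations look alike, including any spread into the substantia nigra. Stain and scan matched sections identically, and show two panels, captioning the fusion as "receptor location" and the free reporter as "projections potentially affected".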